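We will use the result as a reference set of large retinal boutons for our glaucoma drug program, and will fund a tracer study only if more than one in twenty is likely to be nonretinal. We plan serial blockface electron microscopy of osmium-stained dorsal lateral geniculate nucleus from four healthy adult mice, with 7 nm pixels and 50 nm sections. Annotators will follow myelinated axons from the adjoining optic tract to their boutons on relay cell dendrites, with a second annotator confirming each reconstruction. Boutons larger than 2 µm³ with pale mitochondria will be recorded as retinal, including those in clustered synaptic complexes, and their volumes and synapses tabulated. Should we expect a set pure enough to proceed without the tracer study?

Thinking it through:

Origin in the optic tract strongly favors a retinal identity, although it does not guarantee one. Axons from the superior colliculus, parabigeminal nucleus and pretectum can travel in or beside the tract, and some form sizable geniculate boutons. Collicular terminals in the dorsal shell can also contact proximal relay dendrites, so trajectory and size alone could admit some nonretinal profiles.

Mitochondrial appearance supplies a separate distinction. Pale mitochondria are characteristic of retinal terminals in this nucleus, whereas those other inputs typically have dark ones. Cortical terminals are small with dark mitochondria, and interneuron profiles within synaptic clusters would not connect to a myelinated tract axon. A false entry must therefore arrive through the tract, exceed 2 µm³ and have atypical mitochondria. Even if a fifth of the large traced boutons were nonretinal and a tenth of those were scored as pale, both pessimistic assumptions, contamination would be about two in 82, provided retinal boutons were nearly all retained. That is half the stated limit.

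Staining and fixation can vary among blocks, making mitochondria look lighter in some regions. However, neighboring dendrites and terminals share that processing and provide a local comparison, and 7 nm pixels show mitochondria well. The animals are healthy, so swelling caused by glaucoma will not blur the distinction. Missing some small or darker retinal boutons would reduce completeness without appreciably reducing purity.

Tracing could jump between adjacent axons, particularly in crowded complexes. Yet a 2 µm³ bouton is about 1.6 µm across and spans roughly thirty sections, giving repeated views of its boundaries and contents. The thin connecting segments matter more, since a jump there could end on a vesicle-filled interneuron dendrite within the same cluster. Size and mitochondrial shade cannot be counted on to reject such a profile (findings differ on how well they separate it from a retinal bouton), so the question is whether the connections can be followed reliably. A branch 200 nm wide covers nearly thirty pixels and four sections, which is ordinarily enough to follow its membrane. A false connection would have to be drawn by one annotator, accepted by the other and happen to end on a nonretinal profile meeting both criteria. Isolated cases are possible, but they are very unlikely to approach one entry in twenty. Branches that cannot be followed never contribute a bouton, so they only reduce yield.

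The reference set should be almost entirely retinal, chiefly because confirmed continuity with a myelinated tract axon excludes local interneuron terminals, however similar they look. You can run the reconstruction as designed with high confidence and leave the tracer study unfunded.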